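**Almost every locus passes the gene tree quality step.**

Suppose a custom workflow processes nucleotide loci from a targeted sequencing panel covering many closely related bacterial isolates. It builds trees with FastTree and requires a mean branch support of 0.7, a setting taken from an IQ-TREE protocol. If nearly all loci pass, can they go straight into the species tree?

The filter may barely be working. FastTree can score loci much higher than IQ-TREE's SH-aLRT does. This is known in core genes of Stenotrophomonas and its relatives, and needs checking for your panel.

Rebuild the trees in IQ-TREE with ModelFinder, `-fast` and SH-aLRT. Divide mean internal support by 100, apply 0.7, and record the fraction retained. If you need FastTree's speed, first score 30–50 loci both ways on one scale, comparing rankings and pass decisions. Keep FastTree in this step only if you confirm that it selects the same loci.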